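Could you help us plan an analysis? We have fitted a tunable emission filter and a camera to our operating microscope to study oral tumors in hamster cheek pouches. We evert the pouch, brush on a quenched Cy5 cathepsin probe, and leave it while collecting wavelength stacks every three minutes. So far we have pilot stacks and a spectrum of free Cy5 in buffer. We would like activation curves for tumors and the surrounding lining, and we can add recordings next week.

The most useful addition is a spectrum of intact probe on tissue. Your field stays covered with it, it glows despite the quencher, and its emission can be shifted from that of activated probe. Your free Cy5 reference would lump the forms together, inflating the normal lining and reducing contrast. Removing the first stack will not correct for liquid that later moves through the folds.

Here is what I would do next week.

1. Lock the illumination, zoom and exposure. Scanning 630 to 850 nm in 10 nm steps is a reasonable start.
2. Take an untreated stack in each hamster that includes tumor, lining, shaved skin and the bare support.
3. Brush probe onto the skin and capture it at once as your intact reference. Look at a tube of probe for comparison. Do not substitute early tumor images, since activation can start within a minute.
4. Take your activated reference from tumor when it peaks, at roughly 30 minutes.
5. Subtract untreated skin from the first reference and untreated tumor from the second.
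6. Using this fixed library, solve Signal = a·Activated + u·Intact + b·Tissue + s·Support for every stack by nonnegative least squares.
7. Total a over each region, subtract the pre-probe total, and divide by treated area and by volume if that varies. Plot this against time, keeping any rinsed pouches separate.

Trust the curves only if the peak-normalized references differ more than repeat measurements, and skin stays low in the activated channel while tumor rises. Include inhibitor-treated tumors, because concentration and solvent can move spectra too. A large excess of inhibitor should remove most of the signal, though perhaps not all.

Support for this approach is still thin, so run your fit with and without the intact reference to judge its effect. Should the spectra match or their weights jump in opposition, settle for a single dye spectrum with baseline subtraction and the inhibitor control.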